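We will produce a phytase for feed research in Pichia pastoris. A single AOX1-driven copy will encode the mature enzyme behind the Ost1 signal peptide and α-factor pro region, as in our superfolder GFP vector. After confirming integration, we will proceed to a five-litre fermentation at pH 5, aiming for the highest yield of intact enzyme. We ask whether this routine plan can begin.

Review: The proposal carries a composite solution from one product to another. Each component of such a solution pays only where the step it assists is limiting. Change the product or the host, and a former asset may be idle or costly.

This leader shows that dependence even with GFP. There the pro region serves mainly to rescue posttranslational entry into the endoplasmic reticulum, which is unnecessary behind cotranslational Ost1. The hybrid does well in Pichia, but in wild-type Saccharomyces cerevisiae it trails Ost1 alone and loses more to Vps10-mediated vacuolar sorting. I would not presume that route operates here. Still, a phytase in Pichia can secrete two to three times better with the complete α-factor leader than with the hybrid, so the fermentation might deliver under half of what is attainable.

Please add a flask comparison first, because leader rankings are inconsistent among laboratories and proteins, and this enzyme's cannot be predicted. Prepare single-copy integrants with Ost1 alone, the hybrid and the complete α-factor leader. Induce them in parallel, as near to the intended expression level as possible, and immunoblot both cells and medium. Assess cleavage by size or mass spectrometry after deglycosylation, and take the best source of correctly processed phytase to the fermenter.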